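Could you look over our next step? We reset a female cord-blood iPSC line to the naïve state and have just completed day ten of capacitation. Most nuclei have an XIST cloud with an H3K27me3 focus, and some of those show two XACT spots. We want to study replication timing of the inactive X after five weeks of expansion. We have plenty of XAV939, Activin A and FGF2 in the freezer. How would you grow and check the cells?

The usual instinct is to make XAF from those reagents and keep Wnt suppressed, but that fails to protect the inactive X. Expect roughly twice as much erosion as in E8 by three weeks, and possibly no XIST by seven. I would proceed as follows.

1. Freeze vials now, keeping RNA and coverslips for comparison.
2. Switch to E8, which matters most. Use Geltrex, 5% oxygen and daily feeding.
3. Follow XIST by qPCR every few passages, and repeat your three-marker staining at week three and at collection.
4. Record erosion when nuclei lack both the XIST cloud and the H3K27me3 focus and have biallelic XACT. Your present cells with two XACT spots pass, because they retain both domains and XACT can outlast the onset of inactivation.
5. Collect sooner than five weeks if you can, and thaw an early vial if erosion keeps rising. E8 won't hold it off forever.

This advice rests on little evidence, and XAV939 itself may be innocent. Growing part of this batch in each medium would test it for your line.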